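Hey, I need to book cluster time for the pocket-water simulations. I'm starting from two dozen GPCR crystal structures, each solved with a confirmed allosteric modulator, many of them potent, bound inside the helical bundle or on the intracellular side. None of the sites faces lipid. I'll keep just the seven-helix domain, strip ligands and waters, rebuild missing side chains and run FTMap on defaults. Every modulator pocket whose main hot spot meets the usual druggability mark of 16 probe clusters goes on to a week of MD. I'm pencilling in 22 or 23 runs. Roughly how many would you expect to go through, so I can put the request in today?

What does 22 or 23 assume? It assumes that a pocket holding a potent modulator will nearly always collect 16 probe clusters in one hot spot. Those are different properties, so I need to see what connects them.

Could the pockets be closed? That seems unlikely. These are bound structures, so the cavities are already shaped by their ligands. Rebuilt side chains might clog one or two. Does the missing membrane matter? It may draw some probes onto the outer surface, but none of your sites needs lipid to form. Trimming to the helical domain also removes competition from fusion partners. I therefore expect FTMap to find most of the pockets.

But does finding a pocket mean it reaches 16? No. FTMap uses sixteen probe types and keeps about six clusters for each. That leaves roughly 96 to share across the whole receptor, so one hot spot must win a sixth of them. What else is competing? Stripping ligands and waters opens the orthosteric pocket, the intracellular cavity and other internal spaces. Several can attract probes strongly. A long modulator may also span two or three moderate hot spots. It could bind tightly while its best one scores only 12.

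Was the cutoff built for this situation? It comes mainly from soluble proteins, often with one dominant site. I would not assume it transfers to a receptor with several good cavities. Your workflow would not reveal the mismatch either, since a real pocket would simply drop off the list.

I expect about 14 of the 24 to pass, with a plausible range of 10 to 18. I am fairly confident that 22 is too high, but the exact count is a judgement. Request about 16 week-long runs today. Since mapping is quick, run all 24 before the allocation is finalised and adjust it then.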